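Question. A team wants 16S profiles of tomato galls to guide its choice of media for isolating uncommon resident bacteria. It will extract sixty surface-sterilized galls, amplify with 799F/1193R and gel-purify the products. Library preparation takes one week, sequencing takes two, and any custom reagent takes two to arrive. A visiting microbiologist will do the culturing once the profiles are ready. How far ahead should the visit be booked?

Model answer. A three-week schedule assumes that a scarce signal will be separated from a plentiful, similar one at the first attempt. When such a separation is incomplete, the plentiful signal takes over, and if this shows only in the final readout, all the preceding time has already been spent.

Here plant organelle rRNA genes compete with bacterial ones, and chloroplast products look like bacterial products on a gel. Chloroplast-discriminating V5–V7 primers with size selection perform unevenly between labs, virtually clearing host reads from poplar and olive but sometimes leaving over 90% in tomato galls. The visitor could arrive to profiles lacking the very organisms for which media must be chosen.

The team should spend the first three weeks sequencing a pilot. If it shows few host reads, the full set can be finished by week six.

Otherwise, allow two weeks to obtain blocking oligos with 3′ C3 spacers, matched to the tomato rRNA genes of whichever organelles turned up. Added to the first PCR, blockers against both can multiply the bacterial share by about twenty. Allow a week to tune concentration and annealing temperature, then three to sequence about three extracts with and without blockers, plus a blank. The full set takes three more, at a depth of about 10,000 divided by the lowest bacterial fraction with blocking. Book the visit at least twelve weeks ahead, and bring it forward only if the pilot is clean.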